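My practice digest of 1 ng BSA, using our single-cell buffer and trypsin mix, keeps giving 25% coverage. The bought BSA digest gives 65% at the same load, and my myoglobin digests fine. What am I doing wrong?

Probably nothing is wrong with your technique. Single-cell mixes usually omit reduction and alkylation, and BSA has 17 disulfide bonds, which keep it resistant to trypsin and leave many peptides linked together and invisible to a normal search. Bought digests are normally reduced and alkylated. Myoglobin has no cysteines, so its success suggests that your enzyme and handling are fine.

The quickest check is to compare your two BSA peptide lists, looking for these causes in order:

1. If cysteine peptides appear only in the bought digest, disulfides are responsible. Heat your BSA with 1 mM neutralised TCEP at 60 °C for 30 minutes, cool, and treat with 5 mM chloroacetamide for 30 minutes before adding trypsin. Search with carbamidomethylated cysteine.
2. If cysteine-free peptides are also scarce and missed cleavages are high, the protein is staying folded. Reduction should help here too. If needed, extend digestion to four hours at 37 °C or include Lys-C.
3. If everything is weak but cleavage looks normal, you may be losing intact BSA to plastic during dilution. Make dilutions fresh from a concentrated stock, in low-bind tubes with about 0.02% DDM.

For your next attempt, run three wells with reduction and alkylation and three without, all from the same dilution, plus a buffer blank and the bought digest. Inject the blank first, because BSA is a common carryover contaminant. Coverage should move substantially towards 65%, although a digest made at 1 ng may not match one made in bulk.

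If it stays low, digest 1 µg with reduction and alkylation and dilute it to 1 ng for injection. Good coverage there points to losses or slow digestion at low concentration.

Myoglobin or a diluted, undigested cell lysate is a better practice sample, since most intracellular proteins have few disulfides. Their cysteines can still oxidise during digestion, though, so for directly injected cells, try about 1 mM DTT in the mix. Skip alkylation, acidify promptly after digestion to keep the thiols reduced, and search with unmodified cysteine. The gain is modest and not every lab sees it, so compare cysteine peptides and total identifications with and without DTT before changing the recipe.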